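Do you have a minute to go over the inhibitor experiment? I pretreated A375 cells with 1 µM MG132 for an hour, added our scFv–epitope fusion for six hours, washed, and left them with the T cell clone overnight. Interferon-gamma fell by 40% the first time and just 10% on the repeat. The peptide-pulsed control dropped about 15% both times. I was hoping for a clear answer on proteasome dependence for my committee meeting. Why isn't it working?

The likeliest problem is that MG132 is reversible. After washing, the proteasomes recover and have all night to process internalised fusion. With the peptide control down 15%, your two results don't settle dependence either way.

I'd change three things:

- Stop processing before coculture. After the six hours, fix the A375 cells in 1% paraformaldehyde for ten minutes, quench with glycine and wash thoroughly. Try peptide-pulsed cells first, since fixation weakens stimulation. If you lose too much signal, use live targets for four to five hours with brefeldin A and stain for intracellular interferon-gamma.
- Use epoxomicin, which is irreversible and more selective, at around 0.1 to 1 µM. MG132 also inhibits cathepsins, so even a clear drop would be ambiguous. Check viability and confirm inhibition with a proteasome activity assay.
- Titrate fusion and peptide to roughly half-maximal responses, because a saturated clone can hide a large loss of presentation.

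The quickest diagnostic is to compare fixed and live MG132-treated targets. Stronger inhibition with fixation points to recovery after washout.

Also check whether your fusion ends at the epitope's last residue. If so, it may load surface MHC intact, bypassing the proteasome. Incubate cells with it for three hours at 4 °C, then wash and fix. If they still stimulate with peptide-free fusion, try about 15 native residues on each side of the epitope so that it needs cleaving. The best tail length may vary by epitope, so test a few.

If epoxomicin suppresses the fusion response but spares peptide across three runs, you have good evidence for proteasome dependence. If it doesn't despite confirmed inhibition, test endosomal processing with 100 nM bafilomycin A1, and surface loading by free peptide or intact fusion by fixing cells before adding fusion. For the committee, show both runs as preliminary, alongside this plan.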